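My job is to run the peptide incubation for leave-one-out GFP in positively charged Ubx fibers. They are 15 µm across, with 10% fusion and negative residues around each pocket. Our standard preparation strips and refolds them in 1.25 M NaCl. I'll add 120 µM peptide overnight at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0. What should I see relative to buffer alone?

Opposite charges on a binding site and its support make me pause, because a solid's many slight attractions can displace the intended partner. With this sensor, stripping and refolding in just 0.5 M NaCl leaves fibers unresponsive, probably because the empty pocket clings to Ubx. My incubation uses that very concentration.

The timing settles it, though. The trouble apparently begins when the emptied sensor is neutralized without enough salt. These fibers go through both stripping and refolding within the effective range of 1.0–1.25 M, and after that treatment, peptide does bind in 0.5 M.

I expect the peptide-treated fibers to be clearly greener than the controls. I'll leave the incubation buffer as written and normalize the images as usual.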